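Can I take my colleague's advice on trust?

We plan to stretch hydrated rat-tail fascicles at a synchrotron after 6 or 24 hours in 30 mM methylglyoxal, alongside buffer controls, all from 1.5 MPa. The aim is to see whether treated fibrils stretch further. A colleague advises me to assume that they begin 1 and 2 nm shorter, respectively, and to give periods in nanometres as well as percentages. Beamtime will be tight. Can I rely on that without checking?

You can rely on there being a shortening, but measure its size in your own samples. Under your conditions, methylglyoxal reduces the starting period by around 1 nm at six hours and almost 2 nm at a day. Those are round figures, and an untreated period grows by just 2–3 nm before yield, so a few tenths of a nanometre could affect your conclusion. Measuring costs no extra beamtime.

Take D₀ from the opening frame of every pull, keeping all fascicles equally wet and at 1.5 MPa. Compare each treated group with its controls before converting to percentages. A difference inside your measurement precision, or minor relative to the controls' extension to yield, would let you use ordinary strain, (D − D₀)/D₀, by itself.

You should expect a bigger difference than that. Beginning 2 nm shorter is worth about three percentage points of strain on arrival at the very same period, so strain will not tell you which end of the stretch has moved. Nor will extension in nanometres.

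The first analysis to try is then a comparison at yield. On each tissue stress–strain curve, draw a line parallel to the linear region, offset by 0.2% strain, and read absolute D from the frame where it meets the curve. Taking every difference as treated minus control, work out Δextension = ΔD_yield − ΔD₀. Give both terms, together with strain and stress. Stress belongs there because the groups can carry quite different loads at one period.

Avoid dismissing any extra strain as mere recovery of the shortening. That interpretation is unproven, and the shorter period could be a real new rest length.

So follow your colleague on reporting nanometres, use your measured D₀ values, and claim a longer period only if absolute D shows one.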